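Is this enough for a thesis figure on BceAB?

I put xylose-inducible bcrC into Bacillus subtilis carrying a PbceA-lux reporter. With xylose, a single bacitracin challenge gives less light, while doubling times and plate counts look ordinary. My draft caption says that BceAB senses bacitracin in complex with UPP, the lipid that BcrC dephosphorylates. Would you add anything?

Best answer: Label it inconclusive for now. Excess BcrC can cost you roughly half the light for nonspecific reasons, despite ordinary growth and plate counts. Add a bcrC deletion, because UPP buildup may show the effect more clearly. Collect full subinhibitory dose-response curves for bacitracin and the lipid II binder mersacidin, normalize each from its minimum to its maximum, and fit the half-maximal doses. Your caption needs a shift for bacitracin that mersacidin lacks. Labs have had mixed outcomes, so test whether this holds in your strain, including a complemented deletion.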